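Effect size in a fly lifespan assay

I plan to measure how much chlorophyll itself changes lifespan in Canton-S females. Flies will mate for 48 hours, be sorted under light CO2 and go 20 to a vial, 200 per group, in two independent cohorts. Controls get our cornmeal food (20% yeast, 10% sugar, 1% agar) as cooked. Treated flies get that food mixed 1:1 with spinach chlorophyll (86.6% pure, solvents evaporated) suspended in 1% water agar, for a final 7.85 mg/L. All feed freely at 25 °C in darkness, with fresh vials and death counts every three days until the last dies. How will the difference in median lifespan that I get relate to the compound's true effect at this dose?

Your difference will probably overstate any benefit of chlorophyll, and could show longer life even if the compound is inert or slightly harmful.

Mixing the food 1:1 with water agar halves its nutrients, so treated flies get 10% yeast and 5% sugar while controls get 20% and 10%. That is a typical dietary restriction regime. Mated females generally lay fewer eggs and live longer on the weaker food, and they do not fully compensate by eating more. Chlorophyll might conceivably put them off feeding too, but at under 8 mg/L any such effect should be small beside a twofold dilution.

The gain from restriction could easily match or exceed the compound's effect. Since every treated vial gets both changes, you cannot separate them, and the second cohort will reproduce the bias.

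Mix the control food 1:1 with the same 1% water agar, taken through the same solvent evaporation without chlorophyll. The difference in medians will then estimate the effect of your chlorophyll preparation on that diet.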